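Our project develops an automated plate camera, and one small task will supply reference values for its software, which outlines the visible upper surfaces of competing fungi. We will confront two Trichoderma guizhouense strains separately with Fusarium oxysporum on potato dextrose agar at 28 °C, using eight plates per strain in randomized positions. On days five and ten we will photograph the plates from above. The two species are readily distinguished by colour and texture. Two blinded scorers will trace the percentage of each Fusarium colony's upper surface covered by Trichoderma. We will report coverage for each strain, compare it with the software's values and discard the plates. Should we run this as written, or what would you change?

A reference measurement is good when it describes the same thing the software is meant to find. Here that is the visible upper surface, so each possible weakness should be judged by whether it spoils that comparison.

With competing fungi, the natural worry is that overgrowth does not prove killing. Fusarium can remain alive beneath Trichoderma, and the two can interact inside the agar where a camera cannot see. That would matter if you were claiming that one strain is the better biocontrol agent. You are reporting only coverage, so viability tests or photographs from below would answer a question you have not asked.

Next, consider whether people can trace the images reliably. The species differ clearly in colour and texture, which removes the main source of confusion. Some edges will be uncertain, particularly where the Fusarium margin is overgrown, but scorers and software face the same visible evidence. Having two blinded scorers shows how large that uncertainty is, and so how closely the software can reasonably be expected to agree.

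Trichoderma grows quickly at 28 °C, so some colonies may be completely covered by day ten. Those are still valid images for a plate camera to handle, and day five provides an earlier stage. Randomized positions keep incubator gradients from favouring either strain. Finally, sixteen plates photographed twice give thirty-two images, which is reasonable for a small reference task, and discarding the plates loses nothing because the photographs can always be traced again.

Run it as written. The scorers and the software will assess the same visible feature, and your report claims nothing beyond it. I am confident that the design will supply the reference values you need.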